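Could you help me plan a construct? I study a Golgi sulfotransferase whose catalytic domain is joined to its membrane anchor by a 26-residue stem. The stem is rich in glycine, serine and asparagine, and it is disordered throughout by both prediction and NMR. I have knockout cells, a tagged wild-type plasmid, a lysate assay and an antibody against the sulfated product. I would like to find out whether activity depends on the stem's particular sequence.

Most people would first swap in a glycine-serine linker of the same residue count, and that is the right move here. Such a swap becomes misleading when it replaces a helix, which spans about 1.5 Å per residue against up to 3.5 Å for a flexible chain. The matched linker can then be too long, and you need a series that includes one about half the size. Your stem is already a flexible chain, so 26 residues of linker should roughly preserve its reach.

Build that one replacement, keeping the anchor, catalytic domain and tag unchanged. Express it in the knockout cells alongside wild type and empty vector. Stain for the sulfated product, and divide lysate activity by enzyme abundance, counting any cleaved forms likely to contain the whole catalytic domain. Check localization against Golgi and endoplasmic reticulum markers.

If the replacement performs like wild type, the sequence is unnecessary for activity under your conditions. If it reaches the Golgi but works poorly, follow up with smaller substitutions to find which residues contribute.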